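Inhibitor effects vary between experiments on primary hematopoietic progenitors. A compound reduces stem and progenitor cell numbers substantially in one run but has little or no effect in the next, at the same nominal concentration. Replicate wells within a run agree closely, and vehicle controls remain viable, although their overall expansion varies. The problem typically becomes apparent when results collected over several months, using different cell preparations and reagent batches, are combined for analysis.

Tight replicates with variable runs point to something shared within each experiment. The first suspect is the albumin or serum batch, which can alter both free drug concentration and baseline growth.

- Medium batches differ in drug binding and contaminants. Reserve one tested lot of medium, albumin and cytokines, or use a defined albumin-free medium and retitrate, since potency may rise.
- Cell preparations differ in composition and cycling, and slowly growing cultures can understate an antiproliferative effect. Standardise donor age, sorting gates, recovery after thawing and seeding density.
- Compound stocks can degrade or precipitate. Use single-use aliquots, matched DMSO at 0.1% or less, and a fixed redosing schedule.

Start by plotting inhibition against vehicle expansion and date, marking batch changes. Then test one cell preparation in media from a strong and a weak run, each with old and fresh compound. If all four agree, compare cell preparations side by side. Use a six- to eight-point dose range, because a single dose on the steep part of the curve magnifies small potency shifts.

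In future runs, include a frozen reference cell batch and a positive control inhibitor, and record absolute counts at seeding and harvest. Analyse log ratios to each run's vehicle, treating independent preparations as the replicates. If variation persists, an early target engagement assay will help separate inconsistent exposure from real differences in dependence. For mouse cells and a target linked to interferon signalling, also compare with polyvinyl alcohol (PVA) medium, since cells differentiating in albumin-containing medium release inflammatory cytokines that may mask inhibition.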